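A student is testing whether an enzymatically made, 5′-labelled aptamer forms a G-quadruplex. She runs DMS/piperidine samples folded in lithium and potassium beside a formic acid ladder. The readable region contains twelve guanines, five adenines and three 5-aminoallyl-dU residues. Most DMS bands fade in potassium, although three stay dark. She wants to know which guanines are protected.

A hasty reading would call all three dark bands exposed guanines, overlooking cleavage at aminoallyl-dU.

**How many bands should she expect?** She should expect twenty in the ladder and fifteen in the lithium DMS lane, because aminoallyl-dU appears in both.

**How should she identify the dark bands?** She should align the DMS pattern with every G and aminoallyl-dU in the sequence, then score only guanines. Skipping modified residues shifts later assignments toward the 3′ end.

**How can she verify this sparsely documented behaviour?** She can probe a thymine version, which should lack three bands.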